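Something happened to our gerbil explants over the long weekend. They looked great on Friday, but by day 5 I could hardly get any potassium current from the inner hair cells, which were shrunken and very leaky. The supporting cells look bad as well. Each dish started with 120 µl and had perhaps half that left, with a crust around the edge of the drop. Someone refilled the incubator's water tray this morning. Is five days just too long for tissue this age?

Your cultures almost certainly dried down, so this doesn't tell you whether five days is too long. Losing half the water takes the medium from about 300 to about 600 mOsm/kg, which explains the crust, the shrunken, leaky hair cells and the damaged supporting cells. The water tray probably ran dry over the weekend. I would discard this batch, since surviving cells won't give trustworthy currents.

If any medium is left, compare its osmolality with fresh medium, and ask whoever filled the tray whether it was empty. Before using more animals, leave a few weighed dishes with 120 µl of medium in the incubator for three days. If they lose more than about 5% of that volume with the tray full, check the door seal and move them away from the fan.

For the next batch, put the culture dishes inside a larger lidded dish alongside an open dish of sterile water. Once the explants have attached, increase the volume as far as your dishes allow while keeping the tissue only shallowly covered, typically about 1 ml in a 35 mm dish. Change the medium every two days, or daily if you need to keep the small drops. Topping up with medium won't correct evaporation, because the extra salt stays behind. Before a long weekend, feed the cultures and fill the tray last thing on Friday.

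Age needn't rule out five days. Neonatal explants routinely last a week, and so can apical gerbil inner hair cells taken at about three weeks, well after hearing onset around P12. In ordinary medium, though, expect these older cells to lose their fast BK current by about day 5 while keeping a large, slow potassium current. Patch sister explants on days 0, 3 and 5 next time. If you need BK, try buffering free calcium to about 40 µM with roughly 2.2 mM HEDTA, which helps preserve it by keeping more transducer channels open. If the currents still fade while the osmolality holds steady, shorten the culture or record acutely from animals of the age you need. If everything dies despite a stable volume, check the CO2 and temperature, and look for contamination.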